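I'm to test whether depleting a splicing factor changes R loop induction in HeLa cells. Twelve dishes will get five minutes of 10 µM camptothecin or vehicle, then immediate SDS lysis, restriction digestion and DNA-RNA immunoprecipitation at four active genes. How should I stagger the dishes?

The timetable assumes that a reversible association survives extraction. Preparations can shed whatever is weakly held, which then looks as though it was never there. Calmodulin can go missing from myosin pulldowns, probably washed away, despite being a working part of the motor.

My vulnerable partner is the RNA. Camptothecin traps topoisomerase I on cut DNA near the hybrids, and SDS makes those nicks permanent, probably letting the hybrids unwind. Induction could vanish in both backgrounds, and I'd wrongly dismiss the splicing factor.

So the schedule needs time for resealing before lysis. I'll start dishes three and a half minutes apart, rinse each with warm PBS at minute five, add drug-free medium at 37°C, and lyse 15 minutes later, vehicle included. First I'll pilot that interval against immediate lysis in both backgrounds, expecting larger gains after recovery.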